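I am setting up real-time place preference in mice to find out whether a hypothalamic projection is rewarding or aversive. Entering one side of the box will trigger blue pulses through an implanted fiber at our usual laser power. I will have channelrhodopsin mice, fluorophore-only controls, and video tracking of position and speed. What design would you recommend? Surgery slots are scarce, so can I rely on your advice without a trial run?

Test several laser powers, including low ones, before naming a valence. In two types of fly mushroom body output neuron, activation has opposite effects on light preference at low and high intensity, relative to controls. The cause is unknown, and whether mouse projections behave similarly is open. Your usual power alone could not tell you.

1. Choose a series running from low power to the highest you would normally use, and budget animals for it. This is the main change.

2. Test fluorophore-only mice at every power, so that each comparison accounts for the light itself.

3. Record output at the fiber tip, the corresponding irradiance, pulse pattern and duration.

4. Examine movement at each power. If stimulation impairs a mouse's ability to leave, time on that side is not a valid choice score.

5. At each power, subtract the controls' mean fraction of time on the stimulated side from that of the opsin mice. Test the group-by-power interaction before claiming that powers differ. Significance at one power alone does not show it.

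6. Confirm an isolated effect in fresh mice. If all powers are null, verify that the opsin drives the projection before interpreting that.

You can rely on the matched controls, light records, movement check and interaction test without a pilot. They follow from the logic of the comparison and hold in any species. So does limiting your conclusion to the powers tested.

You cannot assume that your projection will reverse sign, or that any particular powers will span its useful range. The fly starting series of 1, 5, 10, 20 and 50% of maximum does not even transfer as percentages between chambers, so it is no calibration for a fiber. Those points need data from your preparation.

With few surgeries available, build the series into the main cohort, report all of it, and call the projection rewarding or aversive only over the range that shows it.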